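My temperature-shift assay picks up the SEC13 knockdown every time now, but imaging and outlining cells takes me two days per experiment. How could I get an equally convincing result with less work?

I'd move the readout to flow cytometry, which gives you thousands of cells per sample in an afternoon with no outlining. This assumes your cargo is something like tsO45 VSVG-GFP, with an accessible extracellular epitope.

Keep your temperature shift and best time point. Chill the cells to stop transport, lift them with EDTA, and stain unpermeabilized for 30 minutes on ice with an ectodomain antibody and a far-red label. Collect about 10,000 live, single, GFP-positive cells and compare median surface/GFP ratios within the same expression window. Include untransfected cells and an unshifted sample for background.

Depending on your setup, there are two good alternatives:

- Automated outlining is better if the cells detach badly or you need to see where cargo stalls. Add nuclear and whole-cell stains, acquire preset stage positions, and segment with Cellpose or CellProfiler. You can validate it on images you've already scored.
- An Endo H blot suits glycosylated cargo with no surface antibody. It measures arrival at the medial Golgi, so it also reports more directly on ER export.

Run the new method alongside the old once, then do three independent experiments, keeping a few images for the figure. Use prewarmed medium and a water bath for the shift, because uneven temperature changes add scatter.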